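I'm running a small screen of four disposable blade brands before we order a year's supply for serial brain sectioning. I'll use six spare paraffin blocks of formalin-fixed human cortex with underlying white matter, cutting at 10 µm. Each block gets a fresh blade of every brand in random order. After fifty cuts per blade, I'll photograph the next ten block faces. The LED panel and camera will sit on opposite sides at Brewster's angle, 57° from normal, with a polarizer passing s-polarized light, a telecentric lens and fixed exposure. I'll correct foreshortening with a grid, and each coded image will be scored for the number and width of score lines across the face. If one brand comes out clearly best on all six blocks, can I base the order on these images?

We should first ask whether the pictures show what the blade did. A nick in the edge marks both the section and the face it leaves behind, so the face is a fair record of scoring, without the damage added by flotation and mounting. Wax is also translucent, so could we be scoring fibres or vessels beneath the surface? At this angle, s-polarized light reflects well from the surface, while light scattered from within is largely depolarized and spread in all directions. Surface relief should dominate, and straight lines along the cutting stroke look unlike anatomy. Brewster's angle suppresses the p reflection, so we have the polarizer the right way round.

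Next we consider what else touches that face. Blades can carry oil or a coating, which might smear into fine grooves and flatter one brand. But fifty cuts should wipe off loose residue, and every photographed face is newly exposed. Those cuts also remove 500 µm, far more than the depth of ordinary score lines, so one blade won't inherit the previous blade's marks.

The tissue acts on the blade too. A calcified vessel or a speck of grit could nick an edge and make a good brand look bad. However, every brand meets every block in random order, so such accidents add noise without consistently favouring anyone. Grey matter, white matter and bare wax will reflect differently, but those differences are shared within a block, and fixed exposure and coded images keep the scoring even.

Are six blocks enough? The ten faces from one blade mostly repeat the same nicks, so we really have six blades per brand. Even so, if the four brands were equivalent, the chance of any one winning all six would be 4 × (1/4)^6, or about one in a thousand. We aren't measuring ribbon compression or wear over hundreds of cuts, but we are comparing a defect that matters, on the relevant tissue, at the working thickness and after some use.

So yes, we can be confident that a clear winner on all six blocks scores the tissue least under these conditions, and we can base the order on those images.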